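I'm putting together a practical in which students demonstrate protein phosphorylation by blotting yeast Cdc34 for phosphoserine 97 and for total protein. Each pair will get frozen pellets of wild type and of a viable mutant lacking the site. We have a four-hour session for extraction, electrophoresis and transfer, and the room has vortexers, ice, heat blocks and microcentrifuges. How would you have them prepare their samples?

The usual fear is that students will mistake a stray band for the real one, and your mutant takes care of that.

The exercise also depends on two properties of one molecule surviving the same handling. Recovering a protein doesn't guarantee that its modification will still be detectable, so a method that is fine for everyday blots can fail here.

The natural classroom shortcut, heating cells in SDS at 95°C, is such a method for this site. It can leave total Cdc34 visible and the phospho signal gone, even with phosphatase inhibitors, and we don't know which part of the treatment is responsible. Your students would see identical strains and decide that neither is phosphorylated.

Plan on glass beads, and rehearse once with a single wild-type culture divided between hot SDS and bead lysis. For the latter, use about 300 µl of cold buffered 1% Triton X-100 with 150 mM NaCl, 5 mM EDTA, 50 mM NaF and protease inhibitors. Vortex with 0.5 mm beads for three one-minute bursts, resting on ice between them, then add loading buffer without heating. Blot 50 µg of each side by side. If the beads give the stronger phospho-to-total signal, write that method into the handout and tell the students explicitly not to boil.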